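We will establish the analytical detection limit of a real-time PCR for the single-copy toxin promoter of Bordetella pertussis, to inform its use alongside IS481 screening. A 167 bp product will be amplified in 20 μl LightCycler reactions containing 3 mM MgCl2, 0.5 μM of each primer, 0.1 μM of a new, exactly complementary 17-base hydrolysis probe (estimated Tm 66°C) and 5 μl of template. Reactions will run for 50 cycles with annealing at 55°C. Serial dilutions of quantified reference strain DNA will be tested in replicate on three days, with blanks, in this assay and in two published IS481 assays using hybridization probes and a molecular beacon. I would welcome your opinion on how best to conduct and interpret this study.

A hydrolysis probe generates signal when the polymerase cleaves it from the template during extension. Could this new probe report so poorly that weak positives are missed? It is an exact match, its estimated Tm is 11°C above the annealing temperature, and 0.1 μM is a normal concentration, so it should bind well. Moreover, even a single starting copy normally yields abundant product within about 40 cycles. A somewhat dim probe would delay the crossing point slightly, but with 50 cycles it should not turn positives into negatives.

Proceed as designed. Locate the endpoint with tenfold dilutions, then test twofold or threefold steps around it, with about 20 to 24 replicates per level spread over the three days. Use the same dilutions in all assays, prepared with carrier in low-binding tubes. Fix the positivity criterion beforehand, require negative blanks, and estimate the 95% detection limit and its confidence interval by probit regression. Express it in genome equivalents per reaction, each being about 4.4 fg.

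Sampling alone sets a floor of about three copies per reaction, so expect roughly 3 to 20 genomes for the toxin promoter. The IS481 assays should reach below one genome equivalent, roughly ten to a hundred times lower, because their target is highly repeated. That difference reflects copy number. Use IS481 for screening and the promoter for species confirmation, accepting that weak true positives will often go unconfirmed.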